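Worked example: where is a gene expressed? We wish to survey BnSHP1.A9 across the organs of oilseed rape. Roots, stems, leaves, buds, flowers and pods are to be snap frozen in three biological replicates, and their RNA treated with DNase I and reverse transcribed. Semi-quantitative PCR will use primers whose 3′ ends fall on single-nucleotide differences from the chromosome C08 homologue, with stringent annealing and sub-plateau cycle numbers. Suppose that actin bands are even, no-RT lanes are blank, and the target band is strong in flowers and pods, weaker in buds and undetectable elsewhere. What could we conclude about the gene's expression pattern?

Even actin bands show that the organs contributed comparable amounts of amplifiable cDNA, so the empty lanes are not failed samples. Blank no-RT lanes exclude genomic DNA as the source of the product. Because cycling stopped before the plateau, band strength gives a rough ranking of transcript abundance.

Oilseed rape carries a very similar copy on C08, so we should ask whether the bands could belong to it. The primers place the sequence differences at their 3′ ends, where a mismatch most hinders extension, and stringent annealing adds to that discrimination. With both primers mismatched, the C08 transcript should be copied far less efficiently than the target. It would have to be in great excess to produce strong bands at these cycle numbers, and nothing here suggests that it is. Slight cross-amplification would not alter a contrast as large as strong versus undetectable, so the bands can reasonably be assigned to the A9 copy.

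The method supports an ordering of organs, though not numerical fold differences, and an empty lane means that expression is below the detection limit. We conclude that BnSHP1.A9 is expressed preferentially in reproductive organs, most strongly in flowers and pods and more weakly in buds, with no detectable transcript in roots, stems or leaves.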